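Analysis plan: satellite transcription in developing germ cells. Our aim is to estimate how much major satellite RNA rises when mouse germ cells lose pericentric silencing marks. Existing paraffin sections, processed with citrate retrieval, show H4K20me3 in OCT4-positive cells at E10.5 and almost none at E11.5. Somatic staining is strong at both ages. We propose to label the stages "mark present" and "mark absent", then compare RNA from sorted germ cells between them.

The stage labels must be verified before any RNA difference is attributed to them. At E11.5, routine fixation can make reduced H4K20me3 look absent specifically in germ cells. Citrate retrieval alone does not prevent this, and strong somatic staining does not exclude it.

1. We will prepare cryosections from both ages, fixing E11.5 tissue for three hours in ice-cold 4% paraformaldehyde.
2. After a PBS wash, slides will receive further fixation in 4% paraformaldehyde for 30 minutes at 37 °C. This is the essential change, because it preserves the signal. Comparison slides will receive ten minutes at room temperature.
3. We will rinse, block and stain for H4K20me3 and OCT4 without heat retrieval.
4. Because the evidence for post-fixation in sections is only qualitative, we will confirm differences in drying-down nuclear spreads from fresh tissue.
5. At matched imaging settings, we will measure germ cell intensity relative to somatic intensity, in whole nuclei and DAPI-dense regions.

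The label "mark absent" requires agreement between both preparations. If H4K20me3 is clearly reduced but present, as expected, the RNA comparison will be interpreted as a comparison across partial reduction.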